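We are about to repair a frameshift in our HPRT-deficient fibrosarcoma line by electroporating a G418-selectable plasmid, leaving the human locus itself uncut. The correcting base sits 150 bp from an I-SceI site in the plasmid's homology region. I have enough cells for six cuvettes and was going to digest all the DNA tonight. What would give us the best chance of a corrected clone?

Cancel tonight's digest. Pre-cut plasmid can yield about a third as many resistant colonies, possibly with none targeted. First shift the site to roughly 1.2 kb from the correction, within the homology, because a base only 150 bp away will probably be lost during repair. Then give each 0.8 mL cuvette 10 micrograms of intact donor and about 13 micrograms of plasmid encoding nuclear-localized I-SceI, so that cleavage follows delivery. This is not established across cell lines or protocols, so reserve one cuvette for pre-cut donor with matched total DNA and compare colonies per viable cell.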